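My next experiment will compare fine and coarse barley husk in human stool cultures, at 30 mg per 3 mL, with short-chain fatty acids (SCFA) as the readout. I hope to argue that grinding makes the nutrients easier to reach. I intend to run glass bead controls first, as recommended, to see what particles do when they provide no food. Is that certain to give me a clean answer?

Most people would add one set of bead tubes and subtract whatever rise appeared. That won't work, because one size can't reveal a size effect, and glass with glucose differs from husk in both surface and carbon supply.

Even the full control may not settle things. Beads modestly raise SCFA in human stool communities after 24 hours in minimal medium with 5% glucose, and finer beads raise it more. But results differ among labs, and I can't assume the effect in my medium, so I have to check.

First, I'll wash and autoclave beads matched to my two husk sizes. Every donor gets fine beads, coarse beads and no beads, in replicate, alongside the husk.

Second, I'll load each size at 30 mg and at 750 mg per 3 mL. Dense, smooth glass can present far less surface than an equal weight of husk, so the low load alone could falsely reassure me.

Third, bead and bead-free tubes get identical carbon. I'll start with 5% glucose in Bacteroides minimal medium, and also use my own medium with glucose adjusted to give about the husk's SCFA yield.

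Fourth, I'll incubate anaerobically at 37°C for 24 hours, measure SCFA and pH, and compare within donors.

If nothing rises and replicates are tight, glass matters little in those conditions, although that doesn't clear every material. A rise only at 750 mg leaves my question open. If fine beads exceed coarse ones at equal mass, access may be only part of my explanation.

The cause of the bead effect is unsettled, with microbial niches and leached alkali or minerals both possible. After any rise, I'll soak beads in medium, remove them and culture in that medium. The same rise would point to leaching. No rise would suggest that particles must be present, without proving niches.

I'll run the whole set and word my claim according to which outcome I get.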